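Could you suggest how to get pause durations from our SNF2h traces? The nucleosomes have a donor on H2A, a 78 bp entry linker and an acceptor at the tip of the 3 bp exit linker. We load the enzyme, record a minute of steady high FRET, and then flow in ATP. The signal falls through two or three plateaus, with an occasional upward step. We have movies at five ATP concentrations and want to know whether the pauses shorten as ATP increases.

Most people would start by fitting steps and measuring the dwell times between them, and that is the right approach here.

Such fits can mislead when an internal dye on the entry linker is pulled into the wrapped core. The dye may hinder sliding, so that rises and resets represent failed attempts. Evidence for this is narrow and mixed across labs, so anyone using that design should compare labelled and unlabelled nucleosomes on a sliding gel. Your acceptor is on the exit side and travels away from the core. Binding can also shift FRET, but your signal is steady with enzyme present and changes after ATP arrives. You can go ahead as follows.

1. Select molecules with one donor and one acceptor. Use the starting FRET to keep a single labelling class, preferably the one with the donor on the nearer H2A.
2. Correct for background, leakage and detection efficiency. Calculate FRET as acceptor intensity divided by the sum of donor and acceptor intensities.
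3. Remove blinks and cut each trace at bleaching, so that loss of the acceptor is not counted as a step.
4. Fit plateaus with a change-point algorithm or hidden Markov model, using the same settings at all five concentrations. Inspect a sample of the fits by eye.
5. Measure the wait from ATP arrival to the first fall separately from later pauses. Treat pauses cut short by bleaching as censored, and omit the final low plateau, where further movement is out of range.
6. Tabulate upward steps separately as candidate backward movements.
7. Estimate the mean duration of each pause, bootstrap over molecules for confidence intervals, and plot its reciprocal against ATP concentration.

If that rate increases and levels off, fit rate = kmax × [ATP] / (K + [ATP]), where kmax is the saturating rate and K is the concentration giving half of it.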